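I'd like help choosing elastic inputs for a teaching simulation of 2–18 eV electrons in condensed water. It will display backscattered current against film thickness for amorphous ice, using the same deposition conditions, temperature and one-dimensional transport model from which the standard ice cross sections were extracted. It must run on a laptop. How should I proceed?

Reusing fitted scattering values raises the question of whether they still apply in their new setting. In liquid water, ice elastic values can scatter too little and overpredict thermalization distances, in a way that rescaling can't fully repair. Evidence across labs is mixed, so for a liquid project you would take liquid mean free paths and angular distributions and check them against photoinjection and radiolysis.

Whether that trouble comes from the phase or the one-dimensional analysis is unknown, but it requires leaving at least one of them behind. You are keeping both, and calculating the very quantity to which the values were fitted.

Use the standard ice elastic cross sections unscaled, together with their companion inelastic values. Keep the original model's angular convention, and compute the current at each thickness.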